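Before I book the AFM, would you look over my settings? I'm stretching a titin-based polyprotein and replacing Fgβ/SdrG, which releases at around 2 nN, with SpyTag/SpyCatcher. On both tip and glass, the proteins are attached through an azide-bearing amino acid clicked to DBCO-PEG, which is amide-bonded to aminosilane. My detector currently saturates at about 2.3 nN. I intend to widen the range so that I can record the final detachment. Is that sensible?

Yes, widen the range, using a stiffer cantilever if necessary, and recalibrate. You have little headroom, and once the reversible handle is gone, the tether will hold until its weakest covalent link fails. That could happen beyond your present limit.

A switch to covalent pickup can lower the maximum when the anchors are fresh maleimide-thiol adducts. Those appear to gain strength over repeated reversible pulls, as force promotes hydrolysis of their rings, and a tether pulled only once misses that benefit. Your proteins are held by click and amide linkages at both ends. There is no such adduct to condition, so you have no reason to plan for that drop or add an alkaline soak.

Run a short pilot to confirm that the ruptures stay on scale, since the silane and other links still have limits of their own. Select single tethers by the titin sawtooth. Then compare the two handles at matching loading rates, reporting medians and upper percentiles, and continue with the full data collection as you intended.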